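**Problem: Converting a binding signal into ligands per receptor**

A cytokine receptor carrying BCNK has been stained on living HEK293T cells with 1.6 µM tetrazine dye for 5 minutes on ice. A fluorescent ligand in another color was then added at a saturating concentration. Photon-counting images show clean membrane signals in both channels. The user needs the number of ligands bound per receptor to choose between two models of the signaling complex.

Measure what fraction of receptors carries dye before calculating any stoichiometry.

**Cause:** Surface labeling runs quickly for a minute or two and then crawls, whatever the solution rate constant suggests. Expect around 20% labeling, which would make a 1:1 complex appear to hold five ligands. Longer or warmer staining recovers little, and stronger dye risks damaging the cells.

**Remedy:** Repeat the experiment with a cytoplasmic eGFP fusion. At your imaging settings, use fluorescence correlation spectroscopy to obtain B = count rate / particle number for all three fluorophores in solution. Unquench the tetrazine dye beforehand with 500-fold excess BCNK for 30 minutes.

Within a shared membrane mask, convert each channel using N = mean counts / (pixel dwell time × B). The receptor count is N(eGFP)/0.8. Dividing N(dye) by this count gives labeling efficiency. Dividing N(ligand), corrected for unlabeled ligand, by the same count gives stoichiometry.

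**Verify:** Titrate the ligand, since BCNK can weaken binding. Laboratories do not all find the same shortfall, so confirm yours before correcting older images.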